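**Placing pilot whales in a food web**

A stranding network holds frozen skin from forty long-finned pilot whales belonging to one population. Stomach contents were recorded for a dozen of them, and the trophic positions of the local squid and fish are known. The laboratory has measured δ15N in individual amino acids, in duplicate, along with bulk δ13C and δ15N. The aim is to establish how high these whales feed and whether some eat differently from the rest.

The customary equation, TP = 1 + (Glu − Phe − 3.4)/7.6, can underestimate a whale's trophic position (TP) by as much as two levels. Glutamic acid and phenylalanine separate less per feeding step than it assumes, partly because phenylalanine itself appears to become enriched. Proline gives plausible values in Norwegian killer whale skin. However, it lacks support from controlled whale feeding trials, performs unevenly across laboratories and can misrank species, so step 3 matters most.

1. Find the peak size below which duplicates diverge, and discard values from smaller peaks.
2. For animals with documented diets, calculate **TP = 1 + (Pro − Phe − 3.1)/4.5**. Here 3.1‰ is the offset in primary producers and 4.5‰ is the enrichment per step.
3. Compare these estimates with one plus the diet-weighted mean TP of the prey. If they miss badly, do not rely on the formula for pilot whale skin. Otherwise, apply it to the remaining animals.
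4. Calculate SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where sPro and sPhe are analytical standard deviations. Expect about 1.5 levels at TP 4. Compare animals only within one population and tissue, where much of this error is shared.
5. Keep one enrichment factor for all animals. Repeat with 5.5‰ purely as a sensitivity test, since that value was fitted after the fact.
6. Before attributing high phenylalanine to another feeding area, regress phenylalanine plus lysine against bulk δ13C and δ15N. Strong relationships suggest baseline differences, while weak ones in co-occurring whales favor trophic enrichment.
7. Seek modest dietary differences by clustering untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values, using Euclidean distance and complete linkage. Label clusters with animals of known diet, expecting some misassignments. Threonine is not a dependable substitute.

Report each TP as an estimate covering the animal's last few months.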